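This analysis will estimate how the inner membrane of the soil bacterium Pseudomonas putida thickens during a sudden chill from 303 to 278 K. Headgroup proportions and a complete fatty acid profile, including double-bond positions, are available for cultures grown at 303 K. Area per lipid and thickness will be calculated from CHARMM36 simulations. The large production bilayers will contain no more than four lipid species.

Keeping only the dominant native chains could exaggerate cold ordering, because minor chains help frustrate packing. We will therefore represent cis-unsaturated chains with 18:1 Δ9, whose more central kink can offset the lost variety, instead of native Δ11. We will also preserve headgroup proportions and the whole profile's saturated-chain fraction, including a lipid with no saturated tail if needed. Since results differ among laboratories, we will first compare area, thickness and trans dihedral fraction with a full-composition patch across the temperature range, using microsecond replicates at 278 K.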